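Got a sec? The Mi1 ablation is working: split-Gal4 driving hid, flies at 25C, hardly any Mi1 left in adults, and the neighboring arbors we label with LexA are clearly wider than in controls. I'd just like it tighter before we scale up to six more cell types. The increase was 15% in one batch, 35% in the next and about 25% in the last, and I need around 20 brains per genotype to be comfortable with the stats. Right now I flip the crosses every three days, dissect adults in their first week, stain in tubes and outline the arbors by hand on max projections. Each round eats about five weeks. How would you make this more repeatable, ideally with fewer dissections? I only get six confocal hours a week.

I'd change the measurement first, since max projections turn tilt into apparent width. Mount consistently, reorient stacks along the columns, and measure one medulla layer and region with a fixed, blinded script, normalizing to column spacing. Try this on existing stacks. Your 15 to 35% spread may be mostly sampling noise, so check the confidence intervals.

Measure five to ten isolated arbors per brain, using sparse flip-out labeling if they overlap. Average within brains and recalculate the sample size, since halving the SD cuts it about fourfold. Small stacks will stretch your confocal hours.

Flip daily with fixed parent numbers, use one sex at three to five days old, and stain controls alongside. Start crosses weekly so rounds overlap, and screen new types with about eight brains against shared hid-only controls, adding driver-only controls when confirming hits.

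Removal by hid can take days, so lingering neighbors may weaken the effect despite clean adults. For each driver, compare membrane GFP with controls in three pupal brains during arbor growth. If much remains, try an earlier driver.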